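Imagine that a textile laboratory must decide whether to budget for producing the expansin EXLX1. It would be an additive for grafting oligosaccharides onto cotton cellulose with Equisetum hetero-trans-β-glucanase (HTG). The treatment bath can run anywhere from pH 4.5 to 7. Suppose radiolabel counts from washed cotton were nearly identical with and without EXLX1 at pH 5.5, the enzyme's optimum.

**Would those counts justify withholding the money?**

No. EXLX1 stimulates HTG insignificantly at 5.5, but most at 4.5 and moderately at 6–6.8 in vitro.

**Which measurements should the budget rest on?**

Measure grafting in the linear range at pH 4.5, 5.5, 6.0 and 6.8, in triplicate, with and without 0.013 mg/mL EXLX1. Calculate blank-corrected differences as well as ratios at each pH, because small baselines magnify ratios.

**When should production be funded?**

Fund it if the best expansin bath outproduces the best expansin-free bath enough to repay the cost. Otherwise, use HTG alone.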